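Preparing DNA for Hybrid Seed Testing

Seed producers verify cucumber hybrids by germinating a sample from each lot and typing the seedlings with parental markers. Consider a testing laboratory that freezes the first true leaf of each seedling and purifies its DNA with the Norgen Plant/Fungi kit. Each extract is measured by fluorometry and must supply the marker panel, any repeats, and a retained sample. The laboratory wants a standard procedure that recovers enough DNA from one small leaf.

The key decision is whether to heat the lysate. Although 65°C is customary, releasing DNA is useful only if the column then retains it. In this kit's CTAB buffer, heat is thought to release mucilage and other polysaccharides that obstruct binding, though this has not been proved. Unheated lysis offers roughly one and a half times the yield in melons and about three times in squash, generally with better A260/A230. Cucumber is therefore a sensible candidate for the following procedure.

1. Reduce at most 100 mg of frozen leaf to fine powder.
2. Combine it with 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds.
3. Let it stand for 10 minutes near 25°C, turning the tube over two or three times. Colder conditions risk precipitating the detergent.
4. Blend in 100 µL Binding Buffer I and chill on ice for 5 minutes.
5. Centrifuge through the filter column at 20,000 × g for 2 minutes, then bind, wash, and elute according to the manufacturer.

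Validation is necessary because the supporting evidence has a single source and does not cover cucumber. Prepare two equal portions from each of about ten spare powders, and treat them identically except that one is lysed at 65°C. Estimate the fluorometric fold change as exp(mean(ln(unheated yield / heated yield))), and apply a Wilcoxon signed-rank test within each species. Five pairs are too few ever to reach two-sided significance at 0.05. Good extracts show a high-molecular-weight band and A260/A230 around 2.0–2.2. When heat depresses both yield and this ratio, co-extracted contaminants are a likely cause. Allow for greater dilution, but normalize samples individually.

The benefit is not universal. Arabidopsis appears indifferent, and 65°C remains the default for grasses and SDS-based kits. Mature tissue and other CTAB kits need their own validation.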